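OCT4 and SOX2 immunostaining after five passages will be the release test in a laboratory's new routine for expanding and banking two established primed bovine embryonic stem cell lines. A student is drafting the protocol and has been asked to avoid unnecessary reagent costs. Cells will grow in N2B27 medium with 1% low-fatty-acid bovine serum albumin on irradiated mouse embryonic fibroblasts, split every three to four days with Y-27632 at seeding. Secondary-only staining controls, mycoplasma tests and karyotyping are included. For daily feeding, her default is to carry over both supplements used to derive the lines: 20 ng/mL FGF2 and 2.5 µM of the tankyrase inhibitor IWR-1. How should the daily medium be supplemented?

The release test registers OCT4 and SOX2 protein in whichever cells remain after five passages, about fifteen to twenty days. Secondary-only controls cover nonspecific secondary binding, and contamination and chromosome changes have their own tests. However, a culture could stain well while growing slowly or beginning to drift, so a pass would not prove that a cheaper medium was equivalent. I need a biological reason to drop either supplement.

Could IWR-1 be needed only for derivation? It inhibits tankyrase, stabilising AXIN and restraining WNT/β-catenin signalling, which tends to push primed cells towards differentiation. That inhibition is reversible, and both the feeders and the stem cells can keep supplying WNT ligands. Being established does not remove that pressure, so I would expect withdrawal to put the lines at risk.

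FGF2 is the more tempting saving, because feeders provide some growth factors and N2B27 contains insulin. But primed cells generally rely on FGF signalling, insulin is not a direct substitute, and feeder output varies with batch and age. FGF2 also loses activity quickly at 37°C, which favours daily replacement. These lines might tolerate less, but nothing stated shows that. Y-27632 helps survival at seeding and replaces neither supplement.

Is there harm in keeping both? The lines were derived with this combination, so it introduces no new selection from the supplements. Albumin might bind some IWR-1, but that would hardly argue for using less.

As for cost, 100 mL of medium takes 2 µg of FGF2 and about 0.1 mg of IWR-1. That is modest beside the feeders, karyotyping and labour of validating a reduced medium in two lines, let alone replacing a compromised bank.

I would keep her default and feed daily with both 20 ng/mL FGF2 and 2.5 µM IWR-1.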